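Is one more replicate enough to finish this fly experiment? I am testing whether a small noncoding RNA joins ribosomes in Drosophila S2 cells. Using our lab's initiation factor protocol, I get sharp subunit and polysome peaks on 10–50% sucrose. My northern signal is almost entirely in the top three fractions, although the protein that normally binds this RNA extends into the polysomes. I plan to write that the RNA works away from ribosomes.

Another identical run cannot settle this. An RNA that parts company with its protein may have fallen off during handling, however sharp the peaks. Even if your protocol includes formaldehyde, a dose suited to initiation factors can be far too low.

Split cycloheximide-treated cells among 0, 0.5, 1, 2 and 3% methanol-free formaldehyde in serum-free medium. Rock for 10 minutes at room temperature, bring glycine to 100 mM and promptly wash cold. Detergent alone opens strongly fixed cells poorly, so also give five 10-second microtip bursts on ice at roughly 30% power. Cross-linked polysomes tolerate this. Clear, filter and run your gradients.

Score each dose as RNA at 40S and heavier over RNA in the whole gradient. Keep going up until that ratio plateaus, or stop at the last dose that lyses well. Do not retreat just because the peaks spread. About 2% is a reasonable expectation, but it rests on a single RNA and cell line, so let your flies' cells decide.

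Finally, check that the partner now tracks the RNA while eIF3 remains concentrated at 40S, and confirm with an unfixed pulldown.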